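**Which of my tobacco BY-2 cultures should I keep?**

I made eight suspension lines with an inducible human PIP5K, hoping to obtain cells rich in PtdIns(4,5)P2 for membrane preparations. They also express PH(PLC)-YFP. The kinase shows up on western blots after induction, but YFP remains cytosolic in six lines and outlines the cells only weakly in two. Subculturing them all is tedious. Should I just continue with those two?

**Best answer:** Cytosolic signal arises whenever the probe fails to bind membrane lipid, whether that lipid is scarce or simply goes undetected. In Arabidopsis roots, PH(PLC) can miss massive kinase-driven increases. That may not carry over to BY-2, so check before discarding anything.

Measure all eight lines and the parent, induced and mock, in triplicate by ³²P labeling and thin-layer chromatography. Keep those whose PtdInsP2 share of labeled phospholipid and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's, from parent-like baselines. Loss of PH(FAPP1) from the plasma membrane adds supporting evidence of substrate consumption.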